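A yeast deletion strain from a library survives overnight drug stress, so the missing gene seems dispensable. A freshly made knockout can die, however. Repeated growth has probably filled the library stock with cells carrying compensating mutations.

Large colonies also mislead when a yeast CRISPR plasmid carries two copies of the GAL1 promoter. They tend to be unedited, probably because recombination discards the costly editing machinery. Both cases suggest that proliferation rewards escape from a burden.

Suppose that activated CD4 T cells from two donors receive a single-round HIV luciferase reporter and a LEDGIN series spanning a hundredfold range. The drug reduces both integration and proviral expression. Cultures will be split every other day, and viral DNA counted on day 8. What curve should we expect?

Eight days of division separate the event from its measurement, time enough for unburdened cells to gain ground. Cells with silent proviruses resemble the compensated yeast, whereas those expressing the reporter appear to be outgrown. Vehicle cultures therefore lose copies that treated cultures retain. Expect a curve that understates inhibition, and may be flat or inverted.

Waiting for unintegrated DNA to disappear thus introduces its own error. Measure integration around day 3 by Alu-LTR qPCR, which is specific for integrated copies, normalized to a single-copy gene. Repeat around day 7. If the fraction retained rises with dose, suspect selection and take potency from the early curve.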